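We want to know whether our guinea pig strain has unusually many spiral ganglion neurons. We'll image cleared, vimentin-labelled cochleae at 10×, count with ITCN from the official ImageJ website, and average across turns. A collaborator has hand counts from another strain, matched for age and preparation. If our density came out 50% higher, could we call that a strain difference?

Your counting method changes along with your animals. Whenever two groups are scored by different rules for what qualifies as an object, the more lenient rule can look like biology.

Here the lenient rule would be yours. Of the two versions of ITCN, the one on the ImageJ website reportedly lacks a threshold setting and runs at 0.0. It finds about 1.6 times as many neurons as a person does, probably by accepting weak intensity peaks. Identical strains could therefore produce your entire 50% difference.

Count with the UC Santa Barbara version at threshold 0.1. If you end up with counts at 0.0 that can't be repeated, multiply by about 0.63 for a rough whole-cochlea estimate, which would turn a ratio of 1.5 into about 0.95. Before comparing strains, have some identical areas from every turn counted blind by hand, and prefer your own manual-to-automated ratio to 0.63.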